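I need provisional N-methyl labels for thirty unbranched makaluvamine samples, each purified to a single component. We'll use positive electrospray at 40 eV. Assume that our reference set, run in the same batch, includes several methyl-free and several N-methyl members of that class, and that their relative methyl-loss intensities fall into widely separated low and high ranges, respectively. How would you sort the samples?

Mixed spectra from co-isolated compounds would normally be my first concern, but your purification deals with that.

The subtler issue is inferring a group from something released under harsh conditions, since those conditions can assemble it from other atoms. Methyl-free pyrroloiminoquinones can lose •CH₃ and CH₄, apparently by rearranging, so the mere presence of either loss overcalls methylation. Ordinarily you would need formulas and CH₂-shifted fragments, or reference matches.

For that extra pathway to spoil an intensity comparison, though, it must blur the distinction between the two kinds of compound. Your references already include its contribution and still separate cleanly, with several of each kind, in the right class and under identical conditions. That is just when intensity is usable. Put a cutoff in the gap, normalize the samples as you do the references, and label the high group putative N-methyl and the low group putatively unmethylated.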